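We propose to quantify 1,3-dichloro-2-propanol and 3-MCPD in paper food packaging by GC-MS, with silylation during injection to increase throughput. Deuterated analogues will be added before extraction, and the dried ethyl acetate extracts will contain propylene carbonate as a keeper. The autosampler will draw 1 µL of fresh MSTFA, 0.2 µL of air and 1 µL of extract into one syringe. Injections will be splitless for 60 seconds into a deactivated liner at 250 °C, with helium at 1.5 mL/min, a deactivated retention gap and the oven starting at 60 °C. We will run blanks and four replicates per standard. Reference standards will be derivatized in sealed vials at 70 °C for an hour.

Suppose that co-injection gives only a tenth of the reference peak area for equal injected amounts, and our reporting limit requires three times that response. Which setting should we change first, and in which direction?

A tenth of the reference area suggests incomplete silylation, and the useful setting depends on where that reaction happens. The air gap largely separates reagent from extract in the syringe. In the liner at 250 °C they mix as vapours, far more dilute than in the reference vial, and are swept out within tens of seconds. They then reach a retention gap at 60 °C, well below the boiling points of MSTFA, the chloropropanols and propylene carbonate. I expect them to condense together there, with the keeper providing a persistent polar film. Yet your reference needs an hour at 70 °C, and a cooler film being stripped by helium offers far less opportunity. Where could the mixture stay both concentrated and hot enough to react quickly? The liner could provide that if it were below the boiling point of MSTFA, about 130 °C. At 250 °C, the likely problem is that the reagent evaporates and is swept away before it has done its work. Extra reagent or a longer splitless period would do little to prevent that.

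The first change I recommend is therefore a much cooler inlet. Start at 100 °C and scan in steps of about 20 °C on either side, since too little heat will impair both reaction and transfer. Laboratories have had mixed results with this approach, so the improvement needs confirming on your system. Compare absolute peak areas across your four replicates, because the deuterated analogues will rise and fall with the analytes and conceal any gain in the ratios. Adopt the setting only if both derivatives consistently give at least three times their present response.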